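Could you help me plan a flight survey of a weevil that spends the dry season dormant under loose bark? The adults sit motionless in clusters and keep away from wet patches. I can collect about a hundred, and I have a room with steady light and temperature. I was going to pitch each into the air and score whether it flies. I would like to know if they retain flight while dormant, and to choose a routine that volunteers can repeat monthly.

Compare methods before training anyone. In *Luprops tristis*, fully dormant adults fail a toss but fly en masse from a wet tile. Whether this extends to your weevil is unsettled, especially if it enters true diapause, but a failed throw alone cannot show lost flight.

Randomly form three groups of about 20. Toss the first. Put the second on an earthen tile standing clear of a plastic tray's walls and half covered with water. Put the third on a dry tile. Fit both tiles with the same slippery barrier against walking off, and match handling, light, temperature and waiting time. Set that time well beyond the slowest takeoff in a pilot. Record fliers out of those tested, listing the others as showing no flight.

If nothing flies, check the apparatus with active weevils and dissect dormant ones before claiming muscle degeneration. If tossing works as readily as the tiles, keep it. If both tiles beat it equally, wetness is unnecessary and either will do. If only the wet tile works, wetness matters, so teach your volunteers that version.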